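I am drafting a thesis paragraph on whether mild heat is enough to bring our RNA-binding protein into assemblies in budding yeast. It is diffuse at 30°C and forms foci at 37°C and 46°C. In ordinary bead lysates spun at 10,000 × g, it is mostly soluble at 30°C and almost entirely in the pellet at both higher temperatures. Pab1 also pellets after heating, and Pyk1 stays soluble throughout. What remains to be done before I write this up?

You can finish with the standard analysis. Mild heat causes trouble when a protein forms foci in cells but turns up in the supernatant, because a weak association may have broken during extraction. That pattern calls for formaldehyde treatment before lysis, whatever Pab1 does. Your own protein is already almost entirely in the 37°C pellet, so its association survived and there is no missing signal to recover.

For each biological replicate, quantify bands within the linear range and adjust for how much of each fraction went on the gel. Calculate the pellet-to-supernatant ratio and express it relative to 30°C. If a supernatant band is too faint to measure, report the ratio as a lower bound. Plot the replicates beside your counts of foci, and include Pyk1 to show that unbroken cells or general trapping do not explain the shift.

You can then write that 37°C is sufficient for the protein to enter stable, sedimentable assemblies. To call them stress granules, also show colocalization with a marker at each temperature, since sedimentation cannot identify the structure.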